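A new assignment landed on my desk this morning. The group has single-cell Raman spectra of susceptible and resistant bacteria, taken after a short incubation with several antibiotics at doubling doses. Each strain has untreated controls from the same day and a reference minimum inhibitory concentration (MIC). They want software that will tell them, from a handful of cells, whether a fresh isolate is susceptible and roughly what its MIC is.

A rushed analysis could report susceptible isolates as resistant and put their MICs too high. I would get there by averaging. Around the MIC perhaps half the cells respond, and they can disagree in sign, with nucleic-acid bands rising against protein bands in some and falling in others. Little survives in the mean. Even without averaging, a linear rule would struggle, because normal-looking cells sit between the two responding groups. Above all, then, I need a curved boundary and a verdict for each cell.

First I will remove backgrounds and normalise over 650–1750 cm⁻¹. Every spectrum, treated or not, then becomes d = x − c, where c is the control mean for its strain and day.

Next I will run principal component analysis on those differences and draw histograms of the first few scores. Cells far out on either side may be my signal, so they stay.

Each antibiotic gets its own support vector machine, fitted to whole difference spectra with the kernel exp(−γ‖d−d′‖²). Susceptible strains supply both classes: "no effect" without drug and "effect" at inhibitory doses. Some of the latter will look untreated, which I accept. I will choose γ and cost inside the training folds, saving lower doses and resistant strains for testing.

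For a fresh isolate, the treated cells vote. An "effect" majority at the susceptible breakpoint means susceptible, and a "no effect" majority at the resistant breakpoint means resistant. The switching dose approximates the MIC, with shaky votes likely just beneath it. I will start with five to eleven cells per group and settle the number by subsampling treated cells and controls.

The evidence extends only to a few cultured E. coli strains, and the gain over averaging is unmeasured. I will therefore withhold whole days and strains, check that resistant strains vote "no effect" below their MICs, and run averaging on identical splits. For a drug that moves cells only one way, it may do just as well.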